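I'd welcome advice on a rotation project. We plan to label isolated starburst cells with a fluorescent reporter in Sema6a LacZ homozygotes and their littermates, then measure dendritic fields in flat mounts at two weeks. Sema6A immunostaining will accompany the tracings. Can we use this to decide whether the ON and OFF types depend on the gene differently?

Pairing that trap with immunostaining can give you two misleading negatives. OFF arbors look normal despite obvious ON defects, and the antibody can miss OFF-cell protein. Both types need Sema6A, and deleting it costs OFF cells almost half their field area.

For expression, collect stacks that include each soma's dendritic side, and examine several ages by single-cell sequencing or with a tagged allele. Either shows expression in OFF cells. For necessity, breed germline deletion homozygotes, verify by blot that the protein is gone, and make your comparison in those mice.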